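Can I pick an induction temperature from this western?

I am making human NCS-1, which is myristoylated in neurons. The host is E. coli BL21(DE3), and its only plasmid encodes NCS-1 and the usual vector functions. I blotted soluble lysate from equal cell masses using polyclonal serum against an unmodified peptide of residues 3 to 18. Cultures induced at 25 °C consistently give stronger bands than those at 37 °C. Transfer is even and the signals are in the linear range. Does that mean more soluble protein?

Best answer: Yes, you can read those bands in the ordinary way.

A serum like this needs extra care when some of the protein carries myristate. The lipidated form can then be faint or invisible even after SDS treatment, and even if the immunogen leaves out Gly2. Evidence for that is limited, but it warrants comparison with a distant epitope whenever the protein comes from eukaryotic cells or from bacteria supplied with N-myristoyltransferase.

Your cultures have no such enzyme. E. coli lacks its own, and your only plasmid does not provide one. The NCS-1 is therefore unmyristoylated at both temperatures, and the serum is seeing the same form in every lane.

Subtract local background from each band, normalize to the cell mass loaded, and average over your independent cultures. That gives relative soluble yield per unit of cells. If you care about yield per liter, multiply by the cell mass harvested per liter at each temperature. Unless the cooler cultures grew much less, go ahead and scale up at 25 °C.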